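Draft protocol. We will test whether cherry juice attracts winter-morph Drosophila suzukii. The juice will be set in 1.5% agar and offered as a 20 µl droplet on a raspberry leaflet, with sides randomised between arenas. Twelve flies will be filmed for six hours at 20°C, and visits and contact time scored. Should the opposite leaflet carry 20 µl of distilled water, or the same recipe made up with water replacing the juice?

Comments. A preference for one side of the arena is the familiar worry, but randomising positions takes care of it.

More important is that your first option removes two things at once, the substance under test and the object containing it. Whatever accompanies a treatment can have effects of its own, which the treatment then gets credit for. Bacterial geneticists meet this when they use a sugar to switch on a replacement gene: the sugar alone sometimes corrects the mutant's defect, making the gene look responsible.

Your juice comes with a moist, visible bead that lasts, whereas water can be gone in 60–90 minutes. These flies visit and linger at plain agar far more than at water, sometimes about as much as at real bait, so even an unattractive juice could win. Topping up the water may not help, since the gap appears to open before it dries. Take the second option.

1. Dissolve 1.5% agar in water, with no sugar, dye or preservative. Dispense 20 µl warm, without scalding the leaf.
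2. Confirm without flies that it resembles the bait in size and stays raised for six hours.
3. Run juice against agar and, in other arenas, agar against water. Supply drinking water separately.
4. Analyse each pairing by itself, with arenas as replicates, and claim attraction to juice only if it beats agar.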